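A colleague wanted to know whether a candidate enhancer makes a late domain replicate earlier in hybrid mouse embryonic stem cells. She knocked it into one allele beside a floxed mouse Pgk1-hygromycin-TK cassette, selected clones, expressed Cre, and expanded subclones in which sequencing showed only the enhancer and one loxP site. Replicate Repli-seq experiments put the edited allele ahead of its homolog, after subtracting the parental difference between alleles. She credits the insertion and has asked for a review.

Her reading stands. A marker is a concern when it remains in the genome during the measurement, because mouse PGK driving even a short transcript can make a late domain replicate earlier. For a retained marker, the better default is human PGK with a short, terminated transcript. Her subclones, however, lost the cassette before Repli-seq, so its promoter was no longer there to drive transcription. She has also allowed for natural differences between homologs. She can report the advance at this locus without rebuilding the vector.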